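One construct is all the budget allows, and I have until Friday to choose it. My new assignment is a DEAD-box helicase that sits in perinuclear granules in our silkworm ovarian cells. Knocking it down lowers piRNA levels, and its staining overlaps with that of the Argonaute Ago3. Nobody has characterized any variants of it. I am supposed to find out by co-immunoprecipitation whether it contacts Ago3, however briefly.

My first instinct is to copy the motif II E→Q trap from Vasa. But the same change in DDX43 weakens Argonaute recovery, although that mutant still holds RNA when ATP is present. A blank lane from such a bait would tell me very little. I'm ordering full-length wild type.

The complex can then assemble normally, and I can try to stop it when I break the cells, since hydrolysis cannot proceed without magnesium. I need 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 5 mM DTT, 0.1% NP-40, protease inhibitors and, crucially, 1 mM EDTA. Magnesium and ATP stay out. After checking that the beads survive DTT, I'll bind for an hour at 4°C and wash three times, always with EDTA.

This trick has a short track record, and some partners need nucleotide while others leave when it arrives. So I'll split the cells three ways before lysis: EDTA, 5 mM magnesium acetate instead, and magnesium with ATP. Each gets a tag-only control. Ago3 signal divided by recovered bait, judged against that background, will decide my buffer.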